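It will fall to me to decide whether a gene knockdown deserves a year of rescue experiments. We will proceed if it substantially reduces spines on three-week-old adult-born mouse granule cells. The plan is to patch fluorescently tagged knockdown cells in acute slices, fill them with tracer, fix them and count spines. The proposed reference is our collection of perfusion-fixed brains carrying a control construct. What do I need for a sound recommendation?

As designed, this could endorse a knockdown that does nothing. These young cells, once filled and fixed in slices, show a little more than half the density seen after perfusion. Picking bright cells won't rule that out.

First, I'll request control-construct cells filled alongside the knockdown cells, with comparable tracer, brightness, time since slicing, fill duration and fixation.

Second, I'll arrange three sets of GFP-expressing cells for each construct: perfused cells, unpatched cells in slices, and neurobiotin-filled cells. All will be the same age, receive the same anti-GFP stain, and be imaged at matching depth in the middle molecular layer. In filled cells, I'll count both channels.

Third, I'll see where the counts drop. If unpatched cells already fall below perfused ones, the deficit goes with the slice preparation, and I'll watch slice handling most closely. If GFP counts drop only in patched cells, it goes with those cells, and unpatched neighbors won't serve as controls. If the fill shows fewer spines than GFP on the same dendrite, the label contributes, and I'll score both groups in GFP. If everything agrees, our perfused reference needs no adjustment.

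Fourth, I'll divide knockdown density by control density within each preparation. Neuroligin-1 overexpression keeps about the same ratio in both, but our knockdown has to earn that assumption. If its ratios match, I can carry the proportional effect across. If they differ, I'll report each under its own preparation.

Finally, I'll size the main comparison using our measured filled-to-perfused ratio, since the same percentage loss from a lower baseline is a smaller absolute difference. I won't pool the densities.

I'll recommend the rescue work only if knockdown cells fall clearly below controls prepared the same way.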